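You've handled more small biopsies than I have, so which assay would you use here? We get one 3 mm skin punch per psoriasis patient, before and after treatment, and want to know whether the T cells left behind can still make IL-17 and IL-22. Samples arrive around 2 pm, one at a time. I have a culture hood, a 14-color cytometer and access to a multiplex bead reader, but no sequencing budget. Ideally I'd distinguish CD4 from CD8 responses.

I'd let the T cells migrate out of the biopsy in culture, then restimulate and stain for intracellular cytokines. That separates CD4 from CD8 and suits a 2 pm arrival, whereas digesting a treated 3 mm punch often yields too few cells.

1. On arrival, trim the fat, mince, and culture in a 24-well plate, ideally on collagen-coated foam matrices. Use IMDM with 10 to 20% serum, antibiotics, IL-2 (100 U/mL) and IL-15 (10 ng/mL).
2. Feed three times weekly and harvest on a fixed day between 14 and 21. Leave out IL-23 and IL-1 beta, which would bias the answer.
3. Stimulate for four to five hours with PMA (50 ng/mL), ionomycin (1 µg/mL) and brefeldin A, keeping a small unstimulated control.
4. Stain for viability, CD45, CD3, CD4, CD8, TCR gamma delta, CD103, CD49a, IL-17A, IL-22 and interferon gamma. Stain CD4 after permeabilization, because PMA drives its internalization.

Expansion can shift subset proportions, so this shows retained capacity rather than original frequencies. If those matter most, use overnight collagenase digestion and stimulate the next morning, accepting low counts.

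If yields are poor, stimulate fresh fragments with anti-CD3/CD28 for 48 hours and run the supernatant on your bead reader, though you lose the CD4/CD8 distinction. Pilot on surgical discard skin first, since its sparse T cells approximate your treated samples.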